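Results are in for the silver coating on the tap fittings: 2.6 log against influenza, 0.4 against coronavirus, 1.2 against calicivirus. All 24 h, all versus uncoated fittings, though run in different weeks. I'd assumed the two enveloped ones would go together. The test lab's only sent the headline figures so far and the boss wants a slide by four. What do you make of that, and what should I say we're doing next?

I'd call the split provisional, and check the uncoated fittings first. Some bare metals, including brass and sometimes stainless steel, can cut recoverable coronavirus by several log over 24 wet hours, so an active coating can show little improvement over them. Influenza may survive well on the same metal. Whether yours does this needs checking.

The split could also be real. Having an envelope is only a rough guide to susceptibility, and silver acts largely on proteins, so calicivirus can fall between two enveloped viruses. The 2.2 log gap is more than ordinary assay scatter, while 0.4 log may be within it.

Conditions may also have differed between weeks. Serum and chloride tie up silver, and drying limits its release, so a richer medium or drier run could have suppressed the coronavirus result. Less likely, incomplete neutralisation inflated the influenza figure, or the fittings came from different coating batches.

Ask the lab now for the time-zero and 24-hour titres for each replicate, detection limits, strains, inoculum medium, humidity, and neutralisation and cytotoxicity controls. If the coronavirus controls lost well over 1 log or ended near the detection limit, that test can't show the coating is inactive. If they held up and conditions matched, a real difference becomes much more likely.

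For the slide, I'd use the title "Silver coating: initial results vary by virus" and say: "Reductions at 24 hours versus uncoated fittings were 2.6 log (99.7%) for influenza, 1.2 log (94%) for calicivirus and 0.4 log (60%, possibly within test variation) for coronavirus. These were separate runs, with full data pending. Next, we will check whether the bare fittings themselves reduce coronavirus, and retest it alongside influenza, using one coating batch and matched conditions."

Book that repeat in triplicate, with sterile plastic dishes treated identically to separate the metal's effect from natural decay. Add a shorter contact time, such as 75 µL left uncovered until dry (about three hours), since taps are touched frequently. If bare fittings then match plastic, you can credit the reduction to the coating. If your boss asks about marketing, the results don't yet support a general antiviral claim, and if the split holds, any claim will need to name the viruses.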